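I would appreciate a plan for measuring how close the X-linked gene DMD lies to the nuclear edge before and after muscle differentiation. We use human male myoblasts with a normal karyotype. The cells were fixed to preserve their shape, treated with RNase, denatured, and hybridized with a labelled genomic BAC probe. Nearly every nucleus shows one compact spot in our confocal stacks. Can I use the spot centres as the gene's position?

Yes, you can. A lone spot can misplace a gene when the probe detects its RNA, since transcripts may accumulate away from where they were made. Your cells were treated with RNase and denatured, so the probe is reporting the DNA itself. One spot is also what a single X chromosome should give. No additional hybridization is needed.

Segment each nucleus in three dimensions, find the spot's centre, and convert its coordinates to micrometres using the pixel size and z-step. Then calculate the shortest distance to the nuclear surface. Decide beforehand how to handle close doublets, which can appear after the locus replicates, and apply the same rule throughout.

Differentiation can change nuclear size and shape, so record both and report a normalized radial position alongside the raw distance. Keep imaging and segmentation settings consistent between conditions. Plot the distributions for each culture and compare conditions with independent cultures as your replicates. You can describe the result directly as the position of the DMD locus.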